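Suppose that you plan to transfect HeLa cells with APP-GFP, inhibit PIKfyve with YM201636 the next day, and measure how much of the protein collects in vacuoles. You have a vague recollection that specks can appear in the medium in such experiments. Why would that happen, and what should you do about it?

Informal bench experience is that YM201636 precipitates easily when transfection reagents are present. Leftover reagent is the likely cause, but this is unproven and the mechanism is unsettled. The drug might simply dissolve poorly at micromolar doses. Vacuoles can conceal the loss, because even 100 nM for four hours mildly affects HeLa cells.

Washing before dosing works in these cells. Wash every dish, including controls, at least three times with complete medium, add drug diluted in fresh medium, and inspect for precipitate under the microscope before measuring APP-GFP.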